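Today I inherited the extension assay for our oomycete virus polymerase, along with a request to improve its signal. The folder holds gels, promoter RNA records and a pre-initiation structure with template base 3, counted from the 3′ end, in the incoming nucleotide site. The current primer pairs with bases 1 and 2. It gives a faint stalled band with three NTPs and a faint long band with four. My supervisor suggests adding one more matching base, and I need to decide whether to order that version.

An extra match would worry me if it carried the primer past the incoming nucleotide site on a rigidly held template. Such a primer can work in a partial mix and then fail when the NTP matching that site is included, probably by being outcompeted. Here, though, base 3 occupies the site. Three matches end exactly opposite it, so there is no overshoot. I will order the longer primer as suggested, run it beside the current one with three and four NTPs, and keep whichever gives more product of the correct length.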